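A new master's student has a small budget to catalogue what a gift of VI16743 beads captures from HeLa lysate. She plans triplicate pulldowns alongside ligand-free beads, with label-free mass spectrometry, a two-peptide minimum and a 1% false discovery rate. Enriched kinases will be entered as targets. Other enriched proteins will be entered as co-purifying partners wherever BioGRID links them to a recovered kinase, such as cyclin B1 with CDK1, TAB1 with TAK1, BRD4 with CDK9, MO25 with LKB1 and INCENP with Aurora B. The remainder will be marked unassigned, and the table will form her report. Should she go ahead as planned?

The pulldown is well suited to cataloguing what the beads capture. Ligand-free beads account for sticking to the matrix, triplicates allow a reasonable enrichment test, and the identification thresholds are conventional. Kinases that are scarce or absent in HeLa will be missed, but that only limits the catalogue's scope.

The weakness lies in turning enrichment into a statement about how each protein arrived. VI16743 is a broad, ATP-competitive kinase ligand, and such compounds can also bind pockets in other proteins. A BioGRID link shows that two proteins can associate, but not that one carried the other onto these beads. With many kinases recovered, numerous proteins will have such a link by chance.

Cyclin B1, TAB1, MO25 and INCENP are credible passengers because they form well-defined complexes with their kinases. BRD4 is less secure. It does associate with CDK9, but its bromodomains have acetyl-lysine pockets that can accommodate some kinase inhibitor scaffolds. Direct binding to VI16743 is therefore a real possibility, though far from certain, and her rule would file a potentially interesting target as a partner. The reverse error is also possible, since a kinase can arrive bound to another kinase. Competition with free VI16743 would not settle either case, because displacing a target also removes its passengers. Resolving each route would take binding experiments beyond what a small catalogue needs.

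She should run the experiment as planned but change the table's labels to enriched kinases, enriched non-kinases with a known kinase interaction, and other enriched proteins, stating that direct and indirect capture were not distinguished. BRD4, along with BRD2 or BRD3 if recovered, should be flagged as a possible direct binder. This costs nothing and keeps the report within what she has measured.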